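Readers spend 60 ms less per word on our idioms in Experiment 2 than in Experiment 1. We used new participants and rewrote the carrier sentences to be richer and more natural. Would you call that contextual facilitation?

Not yet. Context could be responsible, but the readers and the sentences both changed, and two samples can easily differ by 60 ms per word. I'd first look at whether the speedup is specific to the idioms, ideally using fillers that were identical in both experiments.

- If unchanged fillers are similarly faster, the likeliest cause is quicker readers or a different setup.
- If the rewritten sentences are faster throughout, including any literal controls, they may be easier to read, or just longer. In a moving window, lengthening sentences can speed up unchanged words enough to explain your difference, possibly because readers see more dashes and budget less time per word. Compare word counts and times on any unchanged opening words. Check also whether the idioms now come later, since people speed up through a sentence.
- If the idioms gain more than comparable words, facilitation becomes plausible. Test that interaction on log reading times, controlling for word length and position.

To make the claim, run both carrier types in the same participants, counterbalanced so each person sees each idiom once. Include matched literal phrases, and hold total sentence length, position and the preceding two or three words constant. Around 60 readers and 40 items is a reasonable starting point for a power simulation. A cloze test with 25 other people per version would show whether the new carriers make the idioms more predictable.

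For now, I'd write: "Idioms were read 60 ms per word faster in Experiment 2, possibly reflecting the richer contexts, although the experiments also differed in participants." Add "and sentence length" if the carriers grew.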